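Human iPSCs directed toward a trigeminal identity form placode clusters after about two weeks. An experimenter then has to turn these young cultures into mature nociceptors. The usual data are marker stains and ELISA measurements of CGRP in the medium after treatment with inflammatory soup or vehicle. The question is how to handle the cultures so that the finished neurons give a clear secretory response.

Start from the readout: fold release equals CGRP after 24 hours of soup divided by CGRP after vehicle. A useful ratio requires neurons that both contain the peptide and respond to stimulation.

Young placode neurons express CGRP, but keeping it appears to depend on the adjacent flat cells. Isolating placodes removes that influence, so the neurons mature without CGRP. It follows that the flat cells should stay. An unpassaged dish overgrows, however, so both populations must move together.

Hence, around day 15, gently dissociate the full culture with Accutase and calculate:

Cells per well = 200,000 total cells/cm² × growth area in cm².

The cells must also survive transfer, which Matrigel and forskolin together assist. Plate on Matrigel in medium containing 2 µM forskolin, N2, B27 without vitamin A, 20 ng/mL BDNF and 0.2 mM ascorbic acid, and continue to at least day 55.

Because forskolin promotes secretion, match it between numerator and denominator. Expect a severalfold response, but confirm it locally. Evidence is sparse, and the method is not established for neural crest-derived dorsal root ganglion neurons.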